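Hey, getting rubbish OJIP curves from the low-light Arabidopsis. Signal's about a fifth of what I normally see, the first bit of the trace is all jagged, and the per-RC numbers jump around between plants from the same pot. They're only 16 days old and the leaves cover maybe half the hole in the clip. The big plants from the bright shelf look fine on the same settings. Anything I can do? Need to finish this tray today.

Your leaves are almost certainly too small for the clip. Thin leaves covering half the hole give little signal, and the per-RC values depend on the initial slope, exactly where your trace is noisiest.

Centre the largest leaf over the hole and raise the gain, checking that the peak stays on scale. Use a pulse of about 3,000 to 3,500 µmol/m²/s if you aren't already. If positioning is awkward and you can spare leaves, dark-adapt the whole tray for 20 to 30 minutes, then detach, clip and measure each immediately under dim green light. Two leaves from the same plant, edge to edge without overlapping, will fill more of the hole.

Run an empty clip too. If it gives an appreciable signal, put matt black, non-fluorescent backing behind the leaf and recheck the blank. Then try five plants. If the early rise is smooth and healthy controls give Fv/Fm near 0.80, do the whole tray that way, dark-adapting anything you've already flashed again. Remeasure a few bright-shelf plants if you change the pulse, since per-RC values depend on it.

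If the traces stay jagged, finish today with Fv/Fm alone, provided Fo is repeatable, averaging two or three leaves per plant. Save the raw curves and leave the per-RC numbers until the leaves fill the hole.

If you later compare shelves, low-light plants may share more excitation between PSII units (connectivity), making their per-RC fluxes read low. Check whether differences survive multiplying each trace's fluxes by 1 + C, where C is its early-rise curvature constant. This model-based correction needs clean readings at 50 to 100 µs.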